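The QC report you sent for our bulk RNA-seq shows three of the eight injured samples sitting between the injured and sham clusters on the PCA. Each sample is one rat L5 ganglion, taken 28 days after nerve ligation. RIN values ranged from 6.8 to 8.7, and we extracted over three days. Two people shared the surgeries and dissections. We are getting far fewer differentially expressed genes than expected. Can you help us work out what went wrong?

My first suspicion is that those three samples contain less injured tissue, either because L4 was collected instead of L5 or because the ligation was incomplete. Either would shrink fold changes and inflate variance, costing you genes. You can check this with the existing data.

Plot normalised counts for Atf3, Sprr1a, Gal, Npy and Vip in each sample. These should still be clearly raised at 28 days. Values near sham suggest the wrong ganglion or nerve, while intermediate values suggest partial injury or mixed samples. Compare this with who operated and dissected, and with any behavioural or necropsy records. Good allodynia with little injury signal points towards a dissection or labelling error. L5 axons can also grow around a sound ligature and reach the paw by 28 days, which might lower these markers, so intermediate values alone don't prove a failed surgery.

If the markers are equally high in all eight, look next at tissue composition. Extra nerve or root raises Mpz and Mbp relative to neuronal genes such as Snap25, and may track with the dissector. Then colour the PCA by extraction day and RIN, and check gene body coverage. Your RINs are generally usable, so degradation is a weaker candidate unless these three are the lowest.

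For the reanalysis, include extraction day or operator in the DESeq2 design if it explains variation and has both injured and sham samples at each level. Exclude samples only with independent evidence of a surgical, sampling or technical failure, since dropping them for their PCA position is circular. Otherwise, report all eight, with the five clear responders as a labelled sensitivity analysis. Five is often enough for an effect as large as axotomy, and deeper sequencing won't repair the other three.

If you need replacements, trace the ligated nerve back to its ganglion and photograph it before removal, noting any translucent regrowth ventral to the knot. Trim consistently, and balance groups across operators and extraction days. Include new shams, and run Atf3 qPCR before paying for libraries.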